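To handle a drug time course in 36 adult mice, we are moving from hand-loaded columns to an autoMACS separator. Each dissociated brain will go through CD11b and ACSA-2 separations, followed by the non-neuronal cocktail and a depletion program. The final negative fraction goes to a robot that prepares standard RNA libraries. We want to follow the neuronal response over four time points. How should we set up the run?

Validate the negative fraction before dosing any animals. Automation makes handling consistent, but the magnet still retains only adequately labeled cells. The cocktail may give you nine neurons in ten or better, or it may leave many endothelial cells and oligodendrocytes. If their share drifts between collection days, you could mistake the drift for a drug response.

Send spare brains through the exact program, then measure Pecam1, Cldn5 and Olig2 relative to Map2 by RT-qPCR. Should endothelial signal persist, start with 10 µL of CD31 MicroBeads per brain during the anti-biotin incubation. Should oligodendrocyte signal persist, try an anti-O4 separation before introducing the cocktail.

That volume comes from manual columns, where results already differ from lab to lab. Run matched aliquots with and without CD31 beads on your instrument, and look for a higher Ct(Cldn5) − Ct(Map2) with acceptable neuronal recovery.

Program the robot only after measuring yield, which could be tens or hundreds of thousands of cells. If RNA falls below about 100 ng, switch the entire time course to one low-input preparation.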